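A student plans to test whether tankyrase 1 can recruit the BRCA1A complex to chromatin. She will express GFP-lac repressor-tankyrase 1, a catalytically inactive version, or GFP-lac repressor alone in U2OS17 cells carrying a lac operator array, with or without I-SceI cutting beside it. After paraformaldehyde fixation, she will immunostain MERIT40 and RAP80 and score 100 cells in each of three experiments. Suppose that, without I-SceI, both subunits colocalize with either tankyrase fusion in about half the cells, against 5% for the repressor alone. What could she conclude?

My first question is whether the array attracts these proteins because it is damaged. Bound lac repressor can obstruct replication, and RAP80 recognizes the ubiquitin chains laid down around breaks. But the repressor-only control binds the same array and gives just 5%, so that shared stress cannot explain 50%.

Would the stress really be equal, though? The fusions are much larger, can polymerize, and in one case can make poly(ADP-ribose), which attracts repair factors. The inactive fusion recruits equally well, which argues strongly against the tethered enzyme's activity creating a damage signal. Bulk or polymerization alone would have to provoke signalling at nearly half of all uncut arrays, about ten times the control frequency. I cannot strictly exclude that, but it is much less likely than ordinary binding, since MERIT40 has tankyrase-binding motifs and belongs to the same complex as RAP80. Staining for γH2AX, with the I-SceI samples as a positive control, would be a simple confirmation.

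The other difference I notice is that the inactive fusion is not necessarily free of all tankyrase activity, because it can assemble with endogenous tankyrase. Still, losing the fusion's own activity causes no drop in recruitment, which favours a scaffolding role. This only limits a stronger claim that no poly(ADP-ribose) is involved at all.

I think she could conclude that tethered tankyrase 1 is sufficient to recruit the BRCA1A subunits MERIT40 and RAP80 to chromatin, without an induced break and without its own catalytic activity. That supports recruitment of the complex through protein association, most likely via MERIT40. It would not by itself establish direct binding, the presence of BRCA1 itself, or a requirement for endogenous tankyrase at natural breaks.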